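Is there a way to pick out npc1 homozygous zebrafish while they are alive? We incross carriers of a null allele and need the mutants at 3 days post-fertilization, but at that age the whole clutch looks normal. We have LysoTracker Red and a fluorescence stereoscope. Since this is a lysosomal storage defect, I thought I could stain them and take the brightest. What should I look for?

**Best answer:** Leave the stained larvae in dye-free egg water for two hours, then keep those whose olfactory placodes are still bright. The placodes are the paired patches in front of the eyes.

Every larva takes up the dye, and freshly stained mutants are only slightly brighter than the rest. Siblings outnumber them three to one, so choosing immediately lets the wrong fish in. During the wait, sibling placodes fade while mutant placodes stay fluorescent for hours. Extra quick rinses cannot replace that time.

Rinse the clutch twice and stain for one hour in the dark with 1 µM LysoTracker Red DND-99, treating known wild types alongside. Rinse three times and start the two hours, keeping everything dark at 28.5°C. Anesthetize small batches in 0.16 mg/ml tricaine and look at the wild types first. If they still glow, change the water and wait longer. Otherwise, collect and rinse your positives, which should be about a quarter of the clutch.

The method has had limited validation, so genotype some bright and dim larvae on your first attempt.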